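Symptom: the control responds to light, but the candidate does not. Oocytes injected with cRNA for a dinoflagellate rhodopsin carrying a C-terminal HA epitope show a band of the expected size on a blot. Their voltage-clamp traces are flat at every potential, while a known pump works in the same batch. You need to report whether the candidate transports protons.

Likely causes: Even a short epitope attached directly to the C terminus can silence an active rhodopsin, as can a fluorescent protein. Poor surface delivery also suppresses current. Neither the blot nor the control excludes these faults.

Remedy: Report the result as undetermined and prepare two constructs. One is the untagged protein with its native end. Because that may still traffic poorly, the other should contain, in order, rat gastric H+/K+-ATPase β-subunit residues 1–105, Coccomyxa rhodopsin's first ten residues, your candidate minus any predicted targeting peptide, the Kir2.1 Golgi trafficking signal, eYFP and the Kir2.1 ER export signal. Keep the trafficking signal between rhodopsin and tag.

Compare both with the HA version and control in one batch. Inject about 30 ng of cRNA, allow two to three days at 16°C in 1 µM all-trans-retinal, and record from −120 to +30 mV.

Interpretation: Recovery after deleting only HA implicates the tag. Rescue is not assured, since the evidence covers essentially one protein. If nothing responds, test untagged protein by an independent assay.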